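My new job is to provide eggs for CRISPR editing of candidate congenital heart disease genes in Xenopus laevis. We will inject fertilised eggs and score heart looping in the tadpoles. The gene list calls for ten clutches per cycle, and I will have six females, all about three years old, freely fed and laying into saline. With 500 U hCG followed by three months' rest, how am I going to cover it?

Six frogs could give twelve clutches, because a rested female lays about equally well seven days later. That means a second 500 U, then the three-month break, and a sharper corticosterone rise that passes. Cleavage runs lower in second clutches, though I can't pin that on re-induction. I'll compare them with rested females' eggs under the same sperm, including uninjected heart controls, since later effects are an open question. If cleavage disappoints, I'll see whether inseminating 1.5-fold more covers it. I'm requesting ethical approval to induce twice.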